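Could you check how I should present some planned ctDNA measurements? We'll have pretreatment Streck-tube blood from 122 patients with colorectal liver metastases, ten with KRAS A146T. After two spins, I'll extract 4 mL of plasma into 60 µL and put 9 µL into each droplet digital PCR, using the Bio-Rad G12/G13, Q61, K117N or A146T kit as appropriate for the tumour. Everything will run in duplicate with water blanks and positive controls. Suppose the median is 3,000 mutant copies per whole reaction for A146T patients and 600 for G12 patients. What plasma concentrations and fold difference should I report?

I'll start with how much plasma each reaction represents. Taking 9 µL from a 60 µL eluate uses 15% of the extract, equivalent to 0.6 mL of the original 4 mL. The counts are already per whole reaction, so I need no further reaction-volume correction, and the duplicates should be averaged rather than summed.

My main question is whether different kits could manufacture the gap. Absolute counting relies on each target molecule spanning the whole amplicon, which is nearly assured for intact genomic DNA but not for plasma fragments of about 165 base pairs. A shorter amplicon therefore detects more copies. However, these assays use short amplicons suited to fragmented DNA. As a rough estimate with random breakpoints, a 65-base amplicon would detect 60% of targets and a 100-base amplicon 40%, so even that sizeable mismatch gives only about 1.5-fold. Modest differences in amplification efficiency matter little because droplets are counted at endpoint, and false positives typically contribute a few droplets rather than thousands. I can't see a plausible route to a fivefold artefact, and comparing total mutant plus wild-type counts from the same sample across kits would reveal any smaller bias.

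I also wonder about overloading, since liver metastases can shed a lot of DNA. But 3,000 mutant copies among roughly 20,000 droplet volumes is about 0.15 per droplet, comfortably within the range of Poisson correction. Streck tubes and two spins also limit extra wild-type DNA from leukocytes.

I would report medians of 5,000 mutant copies per mL of plasma for A146T and 1,000 copies per mL for G12, a fivefold difference. I would give the spread for each group and a confidence interval for the ratio, name the kits, and state that the concentrations are uncorrected for extraction recovery.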